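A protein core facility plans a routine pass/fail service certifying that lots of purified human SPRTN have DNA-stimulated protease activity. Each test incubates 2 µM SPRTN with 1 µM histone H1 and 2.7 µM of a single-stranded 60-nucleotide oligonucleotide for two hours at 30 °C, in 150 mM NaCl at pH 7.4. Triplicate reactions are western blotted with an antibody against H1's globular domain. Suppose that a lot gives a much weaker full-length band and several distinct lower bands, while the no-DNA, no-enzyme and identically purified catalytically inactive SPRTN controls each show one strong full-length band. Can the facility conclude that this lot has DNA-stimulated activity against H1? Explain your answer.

We start with full-length H1 and need to explain both its depletion and the appearance of smaller species. H1 is very basic, so it could condense with the oligonucleotide, stick to the tube or transfer poorly to the membrane. Those losses could weaken the full-length band, but they would not generate a set of distinct lower bands. The no-enzyme and inactive-enzyme reactions also contain H1 and DNA, and both retain a strong band.

Next we ask whether the lower bands really come from H1. SPRTN cleaves itself in the presence of DNA, and at 2 µM its fragments could be visible if the antibody cross-reacted. However, the inactive protein is present in its control and gives no additional band, so cross-reaction is a poor explanation. An antibody against the globular domain should detect H1 that has lost portions of its exposed tails, which fits the pattern. Fragments lacking the epitope or running off the gel would be missed, but that would affect quantification, and we only need a pass or fail.

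We then ask what did the cutting. A protease in the H1, oligonucleotide or buffer would have acted in the no-enzyme control. A protease routinely carried through purification should have appeared with the identically purified inactive mutant. A contaminant unique to this lot is conceivable, but it would also have to be silent without DNA, whereas DNA-dependent cleavage is exactly the known behaviour of SPRTN. DNA might promote cleavage partly by bringing enzyme and substrate together, but that still counts as DNA stimulation.

Finally, the enzyme is in excess and has two hours to act, so we cannot infer its turnover rate or what fraction is active. The certificate claims neither.

The risk of a false pass from this pattern is low. We can conclude that the lot has DNA-stimulated protease activity against H1 under these conditions and certify it as planned.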